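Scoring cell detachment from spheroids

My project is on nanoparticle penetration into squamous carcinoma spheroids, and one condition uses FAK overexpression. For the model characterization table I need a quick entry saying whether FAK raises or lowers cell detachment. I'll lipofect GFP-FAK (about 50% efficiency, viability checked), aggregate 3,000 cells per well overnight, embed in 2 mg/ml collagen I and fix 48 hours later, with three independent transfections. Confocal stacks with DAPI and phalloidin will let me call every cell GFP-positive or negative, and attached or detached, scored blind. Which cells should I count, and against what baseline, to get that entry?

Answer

With half your cells transfected, it is tempting to compare green cells with their non-green neighbours, since they share a spheroid and a gel. Whether that works depends on the two populations having the same opportunity to leave. Toxicity is a minor worry given your viability check, and transient expression should generally last through your roughly three-day experiment, although some dividing cells will dim.

Starting position matters more. Your cells aggregate overnight while expressing a protein that changes adhesion and contractility, and mixed populations differing in those properties can sort into a core and a shell. Only cells at the surface can readily detach. If FAK cells end up outside, they could dominate the escapees without being any more prone to leave, and if they end up inside, FAK could look inhibitory. Sorting is only a possibility here, but a stack taken at 48 hours cannot tell you where cells began. The negative cells are also imperfect bystanders, since they can follow collagen tracks opened by positive ones.

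Then consider the denominator. A 3,000-cell spheroid is thick enough for confocal signal to fade towards the centre, so buried green cells are easier to miscall than isolated ones. That could make GFP look enriched among detached cells. Fortunately, your table only needs to say how the FAK spheroids used for nanoparticle work behave as a whole, and that requires neither classifying the core nor knowing who started where.

So count every detached cell, green or not, per spheroid, and compare against parallel spheroids lipofected with GFP alone, using the same DNA amount, seeding number and collagen. That control is the one addition I would make. Average within each transfection, treat the three paired experiments as your replicates, and enter the fold change as "detached cells per spheroid, GFP-FAK versus GFP, about 50% transfected." I'm confident this comparison fits your table, though a small effect may have to be entered as no clear change.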